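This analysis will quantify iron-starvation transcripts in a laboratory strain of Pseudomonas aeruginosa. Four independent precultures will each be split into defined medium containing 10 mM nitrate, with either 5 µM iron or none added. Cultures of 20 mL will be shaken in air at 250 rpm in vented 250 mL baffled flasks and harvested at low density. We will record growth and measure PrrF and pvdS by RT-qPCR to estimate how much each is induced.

Iron omission can fail during anaerobic nitrate respiration, when stalled, iron-poor cells barely induce these transcripts. Adding the Fe(II)-binding protein calprotectin to replete medium then permits growth and strong induction. Our flasks are well aerated, so the cells will respire oxygen despite the nitrate, and omission is appropriate. We will normalize to validated reference genes, calculate ΔΔCt within each pair, and report fold induction as 2^(−ΔΔCt), with confidence intervals calculated on the Ct scale. Because outcomes vary across laboratories, we will confirm that both markers rise in our strain.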